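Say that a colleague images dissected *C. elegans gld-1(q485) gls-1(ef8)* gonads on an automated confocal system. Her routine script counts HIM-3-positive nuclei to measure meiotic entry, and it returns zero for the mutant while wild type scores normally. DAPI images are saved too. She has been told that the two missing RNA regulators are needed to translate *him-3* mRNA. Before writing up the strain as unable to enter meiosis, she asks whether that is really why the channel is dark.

The translation idea is only a possibility. Nobody has established why HIM-3 staining is lost in this strain, and she should not offer that explanation as fact.

The larger problem is her conclusion. Essentially every germ line of this genotype enters meiosis, and does so without detectable HIM-3 staining. A script that requires HIM-3 will report a false block, just as a person at the eyepiece would.

She should stain fresh gonads with DAPI, anti-REC-8 and an antibody against phosphorylated SUN-1 (pSUN-1), with anti-GLH-2 to confirm penetration. The script should then work along each gonad from the distal tip and locate the boundary where nucleoplasmic REC-8 falls and crescent-shaped nuclei appear. Some REC-8 may remain. It should count entry when a zone of pSUN-1-positive nuclei accompanies that boundary, and ignore lone positive nuclei. A block requires REC-8 to persist throughout, with no meiotic morphology or marker staining.

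She should rescore entry on those rules and report the dark HIM-3 channel as a separate observation of unknown cause.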